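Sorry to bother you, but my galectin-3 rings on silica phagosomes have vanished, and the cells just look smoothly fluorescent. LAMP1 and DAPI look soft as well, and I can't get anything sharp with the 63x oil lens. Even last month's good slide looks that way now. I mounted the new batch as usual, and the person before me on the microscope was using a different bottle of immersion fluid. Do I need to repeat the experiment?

Probably not. Last month's good slide has gone soft too, so the fault is almost certainly in the microscope, and my bet is mixed immersion fluids on the 63x. Incompatible fluids form a smeary film that blurs thin rings into the cytoplasmic signal.

I would work through these in order, checking with your old slide each time:

1. Clean the objective. Blot off the oil with lens paper, then wipe gently with fresh paper moistened with the facility's approved cleaner, using each piece once. Dried residue can take several passes.
2. Clean the coverslips too, including the old one, or they will contaminate the lens again. Use ethanol on lens paper, avoiding the sealant, then apply the correct oil without bubbles.
3. Check any correction collar or iris. The collar should match your coverslip, usually 0.17 mm, and the iris should be fully open. On a confocal, reset the pinhole to 1 Airy unit.
4. If it is still soft, try a clean slide with another objective or microscope. A sharp image there points to the 63x, so ask the facility manager to inspect it for damage or fluid inside.

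Keep the new slides dark at 4°C meanwhile. Only consider repeating if the old slide shows crisp rings again, LAMP1 is sharp in the new batch, and galectin-3 remains diffuse.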